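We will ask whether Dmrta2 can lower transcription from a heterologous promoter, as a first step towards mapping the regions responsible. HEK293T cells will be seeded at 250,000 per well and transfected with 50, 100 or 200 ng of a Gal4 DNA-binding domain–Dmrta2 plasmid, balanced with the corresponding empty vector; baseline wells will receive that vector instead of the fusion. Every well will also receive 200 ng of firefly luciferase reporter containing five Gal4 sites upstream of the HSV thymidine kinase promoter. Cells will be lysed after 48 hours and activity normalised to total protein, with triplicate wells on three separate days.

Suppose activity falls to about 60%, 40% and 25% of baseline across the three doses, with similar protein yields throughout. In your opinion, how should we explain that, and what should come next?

I'll follow the signal from plasmid to light. The reporter enters cells, is transcribed and translated, and the luciferase is recovered in a lysate and divided by total protein. Protein corrects for cell number and lysis, but not for DNA uptake, so I first wonder whether the fusion wells simply received less reporter. That would require a fourfold delivery deficit at the top dose, graded with dose and recurring on three days despite equal total DNA. A poor plasmid preparation could contribute, but so large an effect seems unlikely. Similar protein yields also argue against substantial cell loss.

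At transcription, the fusion could bind the Gal4 sites and repress, or it could sequester general factors away from the DNA. Sequestration is a real possibility with overexpression, but it is most characteristic of strong activation domains. Here it would have to remove 40% of the output at just 50 ng and 75% at 200 ng, without noticeably affecting growth over two days. With five sites recruiting the fusion directly beside the promoter, local repression is the more economical explanation, although these data don't strictly exclude a general contribution.

Could occupancy alone obstruct the promoter? The sites lie upstream, and the Gal4 domain by itself is usually close to neutral on such reporters. Assuming the empty vector expresses that domain, the baseline already accounts for it. After transcription, every well makes the same message and enzyme, and I see no particular reason for Dmrta2 to divert either.

I would read this as dose-dependent repression by tethered Dmrta2, reaching about fourfold, and proceed to mapping. I would fuse the DM domain region, central region and C-terminal region separately to Gal4, then make the complementary deletions, checking expression and nuclear localisation. Including a thymidine kinase reporter without Gal4 sites in that series should confirm that the effect depends largely on recruitment.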